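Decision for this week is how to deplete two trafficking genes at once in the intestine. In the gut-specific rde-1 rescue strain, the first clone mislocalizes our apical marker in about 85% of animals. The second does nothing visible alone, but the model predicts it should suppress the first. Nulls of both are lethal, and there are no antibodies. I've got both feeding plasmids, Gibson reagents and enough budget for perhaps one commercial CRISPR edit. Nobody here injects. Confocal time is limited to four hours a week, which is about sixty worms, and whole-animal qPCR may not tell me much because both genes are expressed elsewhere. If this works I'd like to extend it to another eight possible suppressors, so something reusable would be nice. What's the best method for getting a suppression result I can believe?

Put both fragments in one feeding plasmid, and spend the CRISPR edit on fluorescently tagging the first gene (A). Mixing bacteria weakens knockdown, which looks exactly like suppression. A joined construct delivers both triggers together, and the tag shows whether A is still depleted in the gut.

1. Use Gibson assembly to put about 500 bp each of A and the candidate (B) between the T7 promoters of L4440. Leave a unique restriction site beside A for the other eight candidates.
2. Build A plus an equal length of neutral sequence, such as luciferase. This is your baseline, and it should stay near 85% before you continue. Also make B plus neutral, and A plus a second, nonoverlapping B fragment.
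3. Order the tag in a color distinct from your marker, ideally in your working strain. Choose the terminus carefully (N-terminal for a Rab), and check that homozygotes are healthy with normal marker localization.
4. Score blind, with about 20 stage-matched worms each on A plus neutral and the two A plus B constructs. That fills one confocal session and can detect a fall to roughly 35%. Run it three times, using widefield instead if the phenotype is visible there.
5. Measure intestinal A in the same animals, with a few vector controls for scale. Believe suppression if both B fragments restore the marker while A stays as low as in the baseline. A negative result is less conclusive, because B knockdown is unverified.

Check expression data before ordering. If A is likely to be too dim, put an auxin-inducible degron on B instead, cross in intestinal TIR1, and feed A neat with and without 1 mM auxin. That avoids RNAi competition but serves only one candidate. Either way, start cloning now, as the edit will take weeks.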